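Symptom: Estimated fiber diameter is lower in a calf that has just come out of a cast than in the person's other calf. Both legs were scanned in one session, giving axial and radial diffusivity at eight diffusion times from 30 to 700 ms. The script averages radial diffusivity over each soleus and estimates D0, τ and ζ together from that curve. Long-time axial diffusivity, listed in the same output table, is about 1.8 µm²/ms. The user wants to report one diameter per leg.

Falsely small diameters arise in the random permeable barrier model when free diffusivity D0 is fixed too high, typically by setting it equal to axial diffusivity to steady voxelwise fits. The fit then shortens the membrane time τ and increases membrane density ζ, which lowers diameter and raises permeability.

Here the script estimates D0 from each regional radial curve. Axial diffusivity never enters the fit, so it cannot have pushed either diameter down. No correction is needed, and the ordinary regional analysis can go ahead.

1. Confirm that both regions cover comparable, large parts of the soleus, avoiding fat, vessels and fascia.
2. Check that the images line up across diffusion times, so that each average describes the same tissue.
3. Plot mean radial diffusivity against diffusion time for each leg. It should decline smoothly. Inspect the source images behind any stray point.
4. Keep all three parameters free, and overlay the fitted curves on the data. Look for systematic residuals, since a realistic diameter alone does not show that a fit is good.
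5. Repeat the fit from several starting values. Different τ and ζ pairs can give similar curves, so confirm that the solutions agree on diameter.
6. Calculate a = 2√(D0·τ)/ζ. With D0 in µm²/ms and τ in ms, the result is in µm.
7. Estimate the uncertainty for each leg, for example by resampling slices, averaging again and refitting.
8. Report both diameters with their uncertainties, the fitted parameters and the diffusion times used.

If the difference clearly exceeds the uncertainty, read it in the usual way, as consistent with thinner fibers in the immobilized calf. Describe the values as model estimates, since they have not been checked against histology.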